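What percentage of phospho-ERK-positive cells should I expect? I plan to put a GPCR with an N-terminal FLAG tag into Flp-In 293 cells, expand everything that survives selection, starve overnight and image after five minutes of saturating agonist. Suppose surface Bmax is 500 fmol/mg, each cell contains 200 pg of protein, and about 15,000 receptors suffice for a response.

That is a head count, and the information you offer is an amount per milligram. Converting one to the other takes knowledge of how the amount is distributed. An average well above a threshold can still leave many individuals below it, because a rich minority makes up the total.

Your figures give 0.602 × 500 × 200, about 60,000 receptors per cell, which invites the answer "nearly 100%". But half the cells at around 120,000 and half at zero would give the same Bmax and about 50% responders. Expecting the first and seeing the second, you might blame the agonist or the starvation.

No single percentage is justified yet. Survivors of Flp-In selection are known to be resistant, but their common integration site doesn't ensure similar receptor levels. Pools can be tight for one GPCR and stretch from undetectable to very high for another. There is no established explanation or typical spread.

For planning, fix the mean at 60,000 and calculate the fraction above 15,000 with 0%, 25% and 50% negatives, varying the expressers' CV from 0.35 to 1.5. Try a small nonzero count for negatives too, since receptor you can't detect may still signal. To get the real answer, stain FLAG on chilled live unstimulated cells, set the threshold with parental cells, and count by nuclei. Scale the corrected intensities to average 60,000, and use the share above 15,000 as your prediction.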